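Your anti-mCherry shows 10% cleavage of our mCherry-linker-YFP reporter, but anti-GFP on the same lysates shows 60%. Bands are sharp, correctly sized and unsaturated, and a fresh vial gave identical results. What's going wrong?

My best bet is that the blot is under-detecting free mCherry, so 60% is probably nearer the truth. Free mCherry can give far less signal per molecule than its parent fusion, even with sharp, unsaturated bands. Poor transfer or membrane retention may be why, though the cause is uncertain. A fresh vial only rules out a bad vial.

The quickest check is to digest some lysate to completion with the relevant protease, if available, and blot equal amounts beside a no-cleavage control. For each antibody, divide the fully cut product signal by the uncut control signal to get k, which should be near 1 if detection is equal. The corrected fraction is P/(P + kU), where P and U are your sample's free and full-length signals. Confirm without a transfer step if you can, for example by FRET loss scaled between uncut and fully cut controls.

If the gap remains, consider these:

1. Free mCherry may be lost after cleavage, for example because its leftover linker promotes degradation. Try 10 µM MG132 for four hours, and lyse whole cells directly in SDS to catch anything lost in the pellet. If degradation is responsible, use the YFP readout or redesign the linker.
2. Free YFP may be made without cleavage, through internal initiation or a shorter transcript. It would persist with an uncleavable linker or without the protease. Removing YFP's own start codon often helps.

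If k is far from 1, an antibody against a different epitope, preferably polyclonal, may help, but it won't fix a transfer problem.

Until you've checked, I wouldn't report either percentage as the true cleavage. Loss of the full-length band relative to an uncleaved control, normalised to total protein, is a reasonable fallback, though it also counts nonspecific degradation.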